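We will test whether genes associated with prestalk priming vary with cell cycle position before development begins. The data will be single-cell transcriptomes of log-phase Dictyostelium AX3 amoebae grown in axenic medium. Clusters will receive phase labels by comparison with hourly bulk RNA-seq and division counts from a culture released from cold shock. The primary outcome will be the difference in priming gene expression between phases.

The reference cells will be recovering from cold, whereas the cells being labeled will be cycling freely. Cytokinesis markers from such cultures are enriched for genes peaking 5–7 h after release, ahead of the second division. Growth markers match about 3 h, near the first. Anchoring M/S on that first, more synchronous division could therefore attach priming to the wrong phase.

We will plot mitotic genes, ribosomal protein genes and cluster markers beside division counts, since the scarcity of early-rising cytokinesis markers rests on one time course and is unquantified. We will then bin genes by peak hour and test each cluster's markers against each bin with a hypergeometric test. The cluster matching 5–7 h should carry mitosis or cytokinesis annotations, and the one matching 3 h should carry translation annotations. These windows are workable but not proven best, so labels will be validated against cells staged by a PCNA reporter and time since division.

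Unless cytokinesis markers rise similarly before both divisions, the priming comparison will use 5–7 h alone for late G2/M/S and 3 h for growth.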